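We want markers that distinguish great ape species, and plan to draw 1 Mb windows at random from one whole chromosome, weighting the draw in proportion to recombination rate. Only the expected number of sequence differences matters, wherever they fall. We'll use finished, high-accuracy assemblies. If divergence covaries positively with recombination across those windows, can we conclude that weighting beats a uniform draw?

Sequencing errors could masquerade as differences, but in such assemblies they are negligible beside divergence between species.

Your covariance does mix regions that may disagree. Rapidly diverging ends with high recombination can make it positive while the middle half is negative, increasingly so for older splits. That isn't seen consistently, and you should check it before making any claim about the interior.

It cannot change this answer, however, because you will sample from exactly the windows that you summarise. The expected gain in divergence equals their covariance divided by their mean recombination rate. Even if the ends supply all of that gain, those differences still count. For any species pair with a positive covariance, use the weighted draw as planned.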